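Can a reagent pass its positive control and still miss its target? Bovine testis galactosidase trims galactose from ordinary sugar standards, yet leaves it on zebrafish egg chains where one galactose caps another. An analyst then records too little terminal galactose. A control vouches only for the molecular form that it contains.

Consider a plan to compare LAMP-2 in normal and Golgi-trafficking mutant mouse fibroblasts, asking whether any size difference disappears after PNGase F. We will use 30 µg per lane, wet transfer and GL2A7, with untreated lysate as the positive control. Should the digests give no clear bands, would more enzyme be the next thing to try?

Our control also holds a different form from our test sample, so it cannot establish that the feature needed for recognition survives. Untreated lysate matches the ordinary standard, and digested LAMP-2 the capped chain. We might therefore reject a digest that worked, and more enzyme would not help.

With GL2A7, PNGase F can erase the signal instead of moving it to 40–50 kDa, probably by altering the epitope. Since laboratories do not all agree, check by adding a mock incubation without enzyme and probing the digests for LAMP-1 with C54H11. If the mock is normal and LAMP-1 shifts strongly, change the LAMP-2 antibody. Try one against the unglycosylated tail of the appropriate isoform, establish that it detects the digested protein, and only then ask whether the two genotypes' bands converge.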